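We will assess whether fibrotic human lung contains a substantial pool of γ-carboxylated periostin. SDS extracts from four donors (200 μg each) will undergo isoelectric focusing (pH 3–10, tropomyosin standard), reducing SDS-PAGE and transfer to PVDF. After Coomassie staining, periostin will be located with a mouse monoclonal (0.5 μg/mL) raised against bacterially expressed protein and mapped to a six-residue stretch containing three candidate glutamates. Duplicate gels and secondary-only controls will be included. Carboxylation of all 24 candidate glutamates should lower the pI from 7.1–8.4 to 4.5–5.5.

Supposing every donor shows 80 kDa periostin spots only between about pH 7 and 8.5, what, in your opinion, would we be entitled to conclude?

Let's start with what our antibody can see. Bacteria don't γ-carboxylate glutamate, so it was raised against unmodified periostin, and three of its six epitope residues are candidate sites. Carboxylation would add bulk and up to three negative charges there, very probably weakening or abolishing binding.

Now let's set the pI shift beside the epitope loss. Twenty-four modifications move us nearly three pH units, averaging roughly 0.1 unit each. If sites are modified independently, 50% occupancy leaves one epitope in eight untouched, and 90% leaves one in a thousand. The carboxylase tends to modify many sites per encounter, so the molecules that move furthest are those we are least likely to see. Even a mostly carboxylated pool could give spots only at pH 7–8.5.

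Could Coomassie rescue us? If periostin is roughly 0.01–0.1% of our 200 μg, we have 20–200 ng spread over several spots, against a detection limit of tens of nanograms per spot. Any acidic spots would be faint and unidentified among other proteins. Duplicate gels and secondary-only controls don't test this blind spot either.

We can therefore conclude that all four extracts contain 80 kDa periostin that is uncarboxylated or only lightly modified, but we cannot exclude a substantial carboxylated pool. To settle that, we should reprobe with an antibody whose epitope lacks candidate glutamates, and examine the 80 kDa region from pH 4.5 to 7 by mass spectrometry suited to γ-carboxyglutamate, using a known carboxylated protein such as prothrombin as a control.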